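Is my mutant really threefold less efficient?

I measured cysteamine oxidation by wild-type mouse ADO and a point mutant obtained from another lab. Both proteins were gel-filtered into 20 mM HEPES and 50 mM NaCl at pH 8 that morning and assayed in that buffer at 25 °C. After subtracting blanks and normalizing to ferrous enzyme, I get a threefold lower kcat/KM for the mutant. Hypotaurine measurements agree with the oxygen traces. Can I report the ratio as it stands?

The gel filtration into a shared buffer is what makes this comparison sound. ADO stocks from different labs may contain different amounts of glycerol, and concentrated glycerol can raise the mouse enzyme's efficiency toward cysteamine severalfold. That becomes a problem when substantial, unequal amounts reach the assays. Your column removed small storage additives from both proteins, and your reaction buffer added none back.

So go ahead with the normal analysis. Fit each set of initial rates to v = kcat[E][S]/(KM + [S]), using the ferrous concentration for [E]. Calculate kcat/KM for each protein, divide the mutant value by the wild-type value, and carry the uncertainties through to the ratio. As with any such fit, the substrate range should extend on both sides of KM if you also quote the individual constants.

Your product measurements already address the possibility of uncoupled oxygen consumption. Report that the mutant is about threefold less efficient under these conditions, and state the buffer, temperature and number of replicates. No solvent correction is needed.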